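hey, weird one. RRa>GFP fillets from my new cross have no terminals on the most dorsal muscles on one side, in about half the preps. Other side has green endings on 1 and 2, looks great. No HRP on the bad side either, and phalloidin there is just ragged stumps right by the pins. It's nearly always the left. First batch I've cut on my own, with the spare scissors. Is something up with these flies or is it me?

It's almost certainly the dissection, and an easy thing to fix. Ragged stumps with no HRP mean the muscles have been cut or torn away along with their terminals, and a genetic defect is very unlikely to favor the left side next to your pins. Muscles 1 and 2 lie close to the dorsal midline, so a slightly off-center cut takes them out. The spare scissors may also be chewing the edge, or you may be tearing it while pinning.

Borrow the good scissors and pin the larva dorsal side up, gently stretched, with the two main tracheal trunks sitting symmetrically. Use cold, calcium-free saline to keep it still. Nick near the tail and take small, shallow snips exactly between the trunks, lifting the lower blade slightly. Turn the dish so you cut straight ahead, then pin only the very corners of each flap.

Check your existing slides for an extra strip of muscle along the good edge, which would confirm an off-center cut. Damage only around the pins points to overstretching. For reassurance, look for GFP on both sides of an intact larva.

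The undamaged sides are fine to use. If you keep losing dorsal muscles, open along the ventral midline instead, which preserves them but sacrifices the ventral muscles and risks the CNS and nerves.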